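A proxy gives false negatives when it requires more than the property it stands for. The parasite Theileria drives white blood cells to multiply, so halted host growth seems a handy sign of an effective drug. However, some compounds lower parasite numbers while the host grows on, possibly because enough parasites remain. Counting the parasites themselves reveals the activity.

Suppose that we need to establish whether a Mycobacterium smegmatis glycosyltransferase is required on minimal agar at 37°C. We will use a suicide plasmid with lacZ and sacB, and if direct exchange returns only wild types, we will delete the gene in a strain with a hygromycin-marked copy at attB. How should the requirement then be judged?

Mutant recovery is itself a proxy, and its additional demands can conceal viable cells just as host growth conceals active drugs. A null that seldom forms, competes poorly or succumbs to sucrose would be mistaken for one that cannot grow.

Since a deletion found only in a merodiploid may be viable alone, test that directly. Transform the deleted strain separately with equal amounts of empty and gene-carrying kanamycin-marked attB vectors. Select on minimal agar at 37°C with kanamycin only, and verify hygromycin-sensitive colonies by PCR and Southern blot. Exchange with only the gene-carrying vector supports essentiality. Similar exchange with both shows dispensability and delivers the mutant.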